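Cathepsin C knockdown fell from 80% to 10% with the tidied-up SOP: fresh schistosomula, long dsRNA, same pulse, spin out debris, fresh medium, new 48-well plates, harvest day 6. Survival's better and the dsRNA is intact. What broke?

My best bet is that the spin and fresh medium are washing away your dsRNA. If the old method tipped the whole cuvette into culture, the larvae got a pulse followed by a six-day soak. Cathepsin C is a gut gene, and most of that 80% probably came from swallowed dsRNA, since the gut takes it in within hours of transformation. A pulse alone seems to do little for gut genes at this age, though that varies between labs, so confirm it with the test below. Keep the cleanup, but add dsRNA back afterwards at the old final concentration, or about 30 µg/ml, and replenish it at medium changes.

A less likely possibility is that the same settings now deliver a weaker pulse, which would also explain the better survival, although removing debris could do that alone. Compare the buffer, volume and cuvette gap with the old method, and restore anything that changed. The usual setup is 100 µl in a 4 mm cuvette at 125 V for 20 ms. Third, if "fresh" means younger larvae than before, they may respond differently to the pulse, although they should still silence well by soaking. The plates are an unlikely cause.

To separate these, split one batch four ways: the old protocol, the new SOP, the new SOP with dsRNA added back, and soaking alone. Use duplicate wells with matched irrelevant dsRNA controls, and harvest at day 6. If adding it back restores knockdown, the wash was responsible. If only the old protocol works, look at the pulse conditions and handling. If soaking alone works, you can drop the pulse altogether.

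Should all four fail, return to the original larval age if it changed and try a new dsRNA preparation, checking its quantity on a gel because leftover nucleotides inflate absorbance readings. Meanwhile, rerun an old 80% cDNA pair beside the new samples to rule out the assay, and make sure the primers sit outside the dsRNA region, since carryover can hide knockdown.

Once it works, write the post-pulse dsRNA concentration and exposure time into the SOP.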